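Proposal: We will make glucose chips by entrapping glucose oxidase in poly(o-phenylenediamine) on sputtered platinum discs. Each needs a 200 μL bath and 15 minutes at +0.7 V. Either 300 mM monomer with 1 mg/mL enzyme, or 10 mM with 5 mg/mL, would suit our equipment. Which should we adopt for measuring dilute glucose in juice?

Review: These options differ in how much film-forming material is present while the catalyst is being caught. A coating's active content needn't follow the proportions in its bath, and it can close over while nearly empty. Your second bath looks far richer in enzyme, yet might give chips whose glucose signal is obscured by the juice's ascorbate.

On wires, active loading can fall steeply as the monomer is diluted. Expect up to roughly fiftyfold less sensitivity at 10 mM, with similar blocking, while 1 mg/mL enzyme can match 5 mg/mL at 300 mM. Reports from other laboratories conflict, and discs may differ.

Adopt the first bath provisionally. Coat several chips each way, calibrate with glucose, and keep the recipe giving the lower ratio of ascorbate current to glucose current at your diluted juice's concentrations.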